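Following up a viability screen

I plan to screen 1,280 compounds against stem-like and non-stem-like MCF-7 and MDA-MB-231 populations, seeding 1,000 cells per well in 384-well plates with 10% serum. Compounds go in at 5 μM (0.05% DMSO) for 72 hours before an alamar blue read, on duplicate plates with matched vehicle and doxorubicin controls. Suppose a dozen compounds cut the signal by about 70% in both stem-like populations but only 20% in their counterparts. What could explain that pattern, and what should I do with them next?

A cell in this screen is detached, dispensed and left to settle, then spends three days in serum with compound and 0.05% DMSO. That solvent level is roughly tenfold below where these lines usually begin to suffer. It is also present in each population's vehicle wells, so it cannot plausibly create a 50-point gap for just twelve compounds.

Serum and attachment matter more, because they encourage a stem-like cell to drift towards the bulk phenotype. Some cells will probably have changed by the read. However, they meet the drug early, and convergence between populations would tend to shrink the difference. Drift could therefore hide hits, and it leaves the identity of the survivors uncertain, but it is a poor explanation for strong selectivity in two lines.

During the same period, a cell that divides more often loses more ground to a cytostatic drug. For that alone to leave 30% versus 80% of control signal, the stem-like cells would need roughly five times as many doublings, which is unlikely. Vehicle growth and the doxorubicin response will help reveal any general difference in sensitivity. At the end, the cell reports its capacity to reduce resazurin, so a lower signal can mean death, arrest or reduced metabolism. Direct dye interference should affect both populations similarly.

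The likeliest reading is that these compounds preferentially inhibit the populations seeded as stem-like, perhaps through a shared survival or metabolic dependency, and they merit follow-up. Fresh stocks should be tested in eight- to ten-point dose responses on all four populations, with starting and final cell counts and a death marker. CD44/CD24 or ALDH should be checked at dosing and at 72 hours. Confirmed compounds should then undergo washout and secondary mammosphere assays with equal viable cell numbers, plus a normal mammary cell counterscreen, before being described as targeting stem cells.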